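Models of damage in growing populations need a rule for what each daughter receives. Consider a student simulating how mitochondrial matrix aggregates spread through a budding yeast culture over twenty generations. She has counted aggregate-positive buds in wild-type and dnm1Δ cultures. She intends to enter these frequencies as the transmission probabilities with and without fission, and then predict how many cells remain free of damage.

Aggregate transmission depends on mitochondrial shape as well as on fission. Unopposed fusion in dnm1Δ creates nets that gather aggregates and can improve retention. A model fitted to that strain may give fission an effect of the wrong sign and repeat the error every generation. Scaling by inherited volume fails because the aggregates are unevenly distributed.

The parameter should come from dnm1Δ fzo1Δ, which remains tubular. A second strain, dnm1Δ mgm1Δ, probes residual clustering through the matrix, which is thought to be discontinuous in this mutant.

Remove DNM1 first to preserve mitochondrial DNA, and confirm shape and absent fission by imaging every ten seconds. After a 90-minute reporter induction, follow clustering for at least 90 minutes. Score aggregate-positive buds in 150–300 cells per strain, and supply the model with probabilities grouped by starting aggregate count.

Label the resulting parameter "without remodeling," since fusion is missing too. Treat the Mgm1 value cautiously because cristae also change. Evidence beyond one reporter and background is lacking, so measure the values in the strain being modeled.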